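A blocker that disturbs two contributors to a measurement makes them look like one. Drugs meant to stop cells swallowing DNA nanostructures can also, for unknown reasons, reduce attachment to the cell surface. Fewer particles appear inside, and counting only those can overstate how strongly entry was blocked.

Likewise, the calcium chelator BAPTA-AM is used to ask whether disposal of damaged mitochondria specifically needs calcium. A customary dose can also stall the cell's general degradation system, so mitochondria linger and the specific requirement is exaggerated.

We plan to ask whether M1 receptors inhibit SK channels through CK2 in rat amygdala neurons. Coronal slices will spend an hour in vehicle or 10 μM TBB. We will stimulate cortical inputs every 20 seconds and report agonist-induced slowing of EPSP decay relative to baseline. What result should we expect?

Like uptake and disposal, decay combines several processes, so the drug's other actions could pass for pathway blockade. In hippocampus, TBB can slow decay even with SK blocked, masking an agonist that still inhibits SK. Suspect a reduced response here whether or not CK2 is required, with normalisation hiding the reason. Hippocampal reports are mixed, and the amygdala needs its own check. Lowering the dose can rescue the chelator experiment, but no such window is established here.

1. Compare raw baseline decay, and test whether TBB slows it after apamin.
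2. In separate cells, voltage-clamp SK tail currents at baseline, in agonist and in 100 nM apamin.
3. Compare the apamin-sensitive fraction surviving the agonist. If CK2 is required, TBB should move it toward 1.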